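How can a sensible filter discard the very thing you want?

Biochemists tag drug binding sites with a light-activated analogue, often accepting a site only if excess drug blocks the tagging. With weak, greasy drugs, real sites can fail, possibly because the analogue binds more tightly.

Genome analysts seeking short regulatory reading frames ahead of plant genes may reject any found fused to the main coding sequence in other species. Yet real regulators also occur in fused splice variants. Both filters demand something that only some true cases offer.

**Exercise**

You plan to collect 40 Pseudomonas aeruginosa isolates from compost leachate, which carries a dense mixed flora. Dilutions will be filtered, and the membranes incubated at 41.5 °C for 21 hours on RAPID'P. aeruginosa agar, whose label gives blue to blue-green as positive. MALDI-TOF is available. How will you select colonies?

**Solution**

Colonies are the candidates, and the label's colour, like blocked tagging or absence of fusion, would exclude some before any independent test. The collection could then omit most of the population.

That happens in treated effluent, where most true colonies are brown-tinged and plain blue or green ones are mostly other species. There, restreaking on the same agar cheaply removes about a quarter of presumptives while sparing almost all P. aeruginosa. For leachate, both effects are suspicions to check.

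On several membranes with 10–80 colonies, record every colony's colour and streak it on both the selective agar and a non-selective one, so that failures can also be identified by MALDI-TOF. If leachate behaves like effluent, brown colonies should supply most true isolates, and restreaking should remove mainly false ones. In that case, pick about 60 blue, green, brown or mixed colonies, restreak them, and identify those that regrow in these colours.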